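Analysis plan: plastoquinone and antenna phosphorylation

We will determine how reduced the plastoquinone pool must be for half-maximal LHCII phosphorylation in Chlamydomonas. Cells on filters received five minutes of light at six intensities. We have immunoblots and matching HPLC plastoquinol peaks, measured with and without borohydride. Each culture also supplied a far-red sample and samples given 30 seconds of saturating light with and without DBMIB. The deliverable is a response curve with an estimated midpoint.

The predictor will be the reduced fraction of total plastoquinone, F, calculated as the untreated plastoquinol signal divided by that of an equal aliquot reduced with 5 mM NaBH₄. The midpoint will be reported in these units first, beside both references.

We will not treat the saturating-light sample as a maximum. It may have only about half its plastoquinone reduced, whereas five minutes of moderate light can reduce about two-thirds. DBMIB agreement supports saturation of the rapidly accessible pool but sets no limit on longer exposures. An axis ending at that reference would stack distinct samples at one position and distort the midpoint.

A secondary axis will show 100 × (F − F_ox)/(F_red − F_ox), where F_ox is the far-red value and F_red is the saturating-light value. Points above 100% will enter the fit unchanged, with reference uncertainty propagated.

Overshoot probably reflects exchange with stored plastoquinone, although this is inferred. If it appears, we will follow F and total plastoquinone per cell over time. Because exchange could also affect lower values, we will not describe the midpoint as a thylakoid redox percentage.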